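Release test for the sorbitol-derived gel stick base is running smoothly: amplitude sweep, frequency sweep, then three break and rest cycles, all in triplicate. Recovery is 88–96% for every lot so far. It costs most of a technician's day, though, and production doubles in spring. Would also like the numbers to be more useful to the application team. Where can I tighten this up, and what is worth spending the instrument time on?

You can reasonably shorten the test, but check your break strain first. Rubbing on a stick far exceeds 100% strain, and some fibrillar gels that flow and heal at 100% barely recover from several hundred percent, probably because more fibres break. If you use around 100% or less, compare fresh loadings from a few lots at your usual strain and about 700%, with identical timings. Use roughened plates and watch for edge fracture or ejection. If recovery holds, keep your setting. If it drops, report both and develop separate limits for the severe test, which better represents use.

For routine release, use one loading to measure baseline G′ at a fixed strain and frequency, followed by one break and rest cycle at the chosen strain. Keep both sweeps and the full triplicate test for every tenth lot, raw material or process changes, and unusual results.

Check your existing data to confirm that the first cycle and first replicate would have given the same release decisions. If loading scatter is large relative to the specification, keep duplicates. See whether recovery at two or five minutes predicts the final value too, since resting usually takes much of the time. Run both methods on several lots before spring and document the change.

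Set limits on absolute G′ as well as recovery, because a weak lot can still recover 95%. Put both on control charts.

Spend the freed time on yield stress, which relates to firmness and spreading, recovery after severe strain at 32 °C for behaviour on skin, and a temperature ramp for softening in transit. These can be periodic measurements. Ask the application team for samples they judge good and poor, and keep whichever measurements separate them. If their main concern is stick hardness or payoff, a quick penetration or weighed rub-off test may serve them better than more rheometry.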